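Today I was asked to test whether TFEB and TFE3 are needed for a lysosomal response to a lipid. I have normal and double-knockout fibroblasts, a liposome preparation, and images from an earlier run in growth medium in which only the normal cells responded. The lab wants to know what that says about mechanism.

I must measure uptake first, then choose each line's dose so that internal loads match. Even fed, these knockouts can accumulate less dextran and no detectable extra liposomal cholesterol, so their apparent protection could be failed delivery. Labs disagree on this, which means checking our cells.

I will titrate the liposomes, wash, and calculate load as treated minus vehicle cargo content, each per milligram of protein. A response gap that persists at equal load and duration supports a downstream role, while one that closes suggests delivery. If loads never overlap, I cannot decide.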